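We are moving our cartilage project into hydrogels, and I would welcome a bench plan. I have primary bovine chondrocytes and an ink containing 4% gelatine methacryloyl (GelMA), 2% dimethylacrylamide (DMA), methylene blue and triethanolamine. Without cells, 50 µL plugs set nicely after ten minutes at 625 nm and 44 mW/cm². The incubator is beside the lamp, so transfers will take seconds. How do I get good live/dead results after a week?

Cure and wash the plugs at about 4 °C, and warm them only once the DMA has been washed out. A freshly set plug can still hold most of its DMA as free monomer, which is much more toxic when warm. A fast transfer simply heats the cells while it surrounds them.

Put the lamp, moulds and wash medium in the cold. Dissolve the GelMA warm, cool the ink as far as pipetting allows, add freshly harvested cells and cast promptly. Start with your present exposure, but confirm that a cell-free plug survives an hour at 37 °C, because cold slows crosslinking. Give each plug two ten-minute washes in 3 mL of medium at 4 °C. Change the medium again before incubating.

Use the same chilling time throughout and measure the modulus, since some GelMA gels cure stiffer after cooling.

The evidence comes from one fibroblast line, and cold washing has not been tested separately. Check your chondrocytes' cold tolerance, then stain on days 0, 1 and 7 beside bench-cured plugs.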